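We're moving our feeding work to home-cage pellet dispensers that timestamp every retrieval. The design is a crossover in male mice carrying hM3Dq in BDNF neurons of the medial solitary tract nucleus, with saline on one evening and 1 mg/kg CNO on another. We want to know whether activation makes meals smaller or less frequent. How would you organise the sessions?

Start with dose-finding sessions. At 1 mg/kg, activating these cells also reduces body temperature and energy expenditure, and a dispenser cannot distinguish a satisfied mouse from a generally suppressed one.

Use temperature telemetry and indirect calorimetry while testing saline, 0.03, 0.1, 0.3 and 1 mg/kg intraperitoneally, in both your mice and receptor-negative littermates. With housing at 22 °C, expect 0.03 mg/kg to cut intake without detectably changing either measure overall. Then run the counterbalanced crossover at the dose that reduces eating while preserving both in your animals.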